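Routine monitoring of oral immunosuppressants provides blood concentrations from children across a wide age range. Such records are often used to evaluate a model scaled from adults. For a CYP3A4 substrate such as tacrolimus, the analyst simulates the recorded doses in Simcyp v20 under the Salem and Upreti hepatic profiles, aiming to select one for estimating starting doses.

The telling detail is the oral route, since the gut wall removes roughly four fifths of absorbed tacrolimus. The software supplies Salem with a developing intestine and Upreti with no intestinal age dependence, so the default comparison confounds two organs. Specify the gut curve yourself, and compare the hepatic profiles under maturing, flat and Upreti intestines in turn. Default Upreti can overshoot AUC around twofold, and extending it to the gut may close most of that gap. Support is slim and results vary, so check against local records, particularly troughs, before guiding doses.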